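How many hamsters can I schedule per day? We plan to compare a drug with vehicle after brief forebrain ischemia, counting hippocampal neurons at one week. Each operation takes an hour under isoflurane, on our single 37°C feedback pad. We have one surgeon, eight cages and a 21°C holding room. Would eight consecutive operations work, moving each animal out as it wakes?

Your timetable treats the end of a procedure as the end of dependence on the equipment. Wherever self-regulation returns late, freeing the equipment promptly leaves the subject drifting towards room conditions.

Your hamsters could therefore cool just when cooling would spare neurons, making the insult look milder and confusing the drug effect.

In rats, normal temperature during surgery doesn't prevent a trough near 34.5°C about 45 minutes after waking at 21°C, even with vehicle alone. Lingering thermoregulatory impairment is the probable reason. For hamsters this is a suspicion, so pilot shams and ischemic animals with implanted loggers, reading every five minutes for 24 hours. Provisionally allow each cage six hours half over a 37°C mat. Hourly operations then need at least six warmed places, and supervision for six hours after the last. Let those set your daily number.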